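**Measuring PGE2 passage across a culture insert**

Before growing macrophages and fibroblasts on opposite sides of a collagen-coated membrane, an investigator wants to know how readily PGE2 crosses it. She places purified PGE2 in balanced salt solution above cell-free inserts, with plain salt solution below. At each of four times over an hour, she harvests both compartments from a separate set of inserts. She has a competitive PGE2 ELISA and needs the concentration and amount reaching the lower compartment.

Use the ELISA as directed and report its results as PGE2 concentrations.

Whether an immunoassay can supply an absolute value depends on what else is in the sample. Stimulated macrophages produce PGD2, thromboxane and related lipids alongside PGE2. Their medium can give inflated readings, probably through cross-reactivity, and is better quantified by isotope-dilution liquid chromatography with tandem mass spectrometry. In the present experiment, the inserts carry no cells and receive a single purified compound. There is no source of those additional lipids, and the standard procedure applies.

1. Assay the samples promptly, or freeze them at −80 °C.
2. Prepare a standard series in the same solution as the diluted samples. Include the kit's nonspecific-binding and maximum-binding wells, together with a salt solution blank.
3. Load samples in duplicate at two dilutions. The upper compartment will generally need greater dilution, especially at early times.
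4. Incubate, wash, develop and read the plate according to the manufacturer's instructions.
5. Subtract nonspecific binding, express each signal as a fraction of maximum binding, and fit a four-parameter logistic curve to the standards.
6. Interpolate readings within the working range and correct for dilution. Multiply ng/mL by 2.84 if nanomolar units are wanted.
7. Multiply each concentration in ng/mL by its compartment's volume in mL. Plot the nanograms in the lower compartment against time.
8. Compare the total in both compartments with the amount loaded. A shortfall may indicate retention by the collagen or plastic.

The assay should be reconsidered once activated macrophages are introduced. Overestimation is an inconsistent finding across laboratories, so anyone needing absolute values from the coculture should check duplicate aliquots by ELISA and mass spectrometry. The cell-free transport measurement requires no such comparison.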